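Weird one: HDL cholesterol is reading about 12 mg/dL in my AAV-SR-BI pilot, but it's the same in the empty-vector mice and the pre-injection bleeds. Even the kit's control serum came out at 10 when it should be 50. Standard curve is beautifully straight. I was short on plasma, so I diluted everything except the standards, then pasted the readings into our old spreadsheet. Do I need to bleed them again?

No, you probably just need to apply the dilution factor. The control was diluted with the samples and reads fivefold low, while the undiluted standards look fine. If you diluted 1 in 5, the control becomes 50 and your mice about 60 mg/dL, which is normal.

- Confirm the dilution in your notes, and use that recorded factor for the correction.
- Calculate one well by hand, then check the spreadsheet for old standard concentrations and any separate factor for HDL precipitation.
- Check that the diluted readings sit above your lowest nonzero standard. If they don't, or the factor doesn't explain the gap, rerun the control neat and diluted alongside leftover samples, with extra low standards.

The correction will not explain why the AAV-SR-BI mice match the controls, since good hepatic expression should lower HDL substantially. Look at the raw absorbances to make sure the spreadsheet isn't pointing every row at the same cell. If they really are alike and you sampled within the first week, measure again at two to three weeks. If you are already past that, check the vector dose and injection records, then liver vector genomes and SR-BI protein in a couple of mice. Few genomes suggest a delivery or titer problem, while plenty without extra protein points to the construct.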